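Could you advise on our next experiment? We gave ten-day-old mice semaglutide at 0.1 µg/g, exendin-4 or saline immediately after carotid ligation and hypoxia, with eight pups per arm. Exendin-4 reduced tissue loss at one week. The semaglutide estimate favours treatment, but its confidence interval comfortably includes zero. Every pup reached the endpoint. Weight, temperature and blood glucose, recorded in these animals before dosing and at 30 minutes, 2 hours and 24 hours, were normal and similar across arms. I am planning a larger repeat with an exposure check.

Your plan is the right one. A semaglutide null can mislead when the drug drives injured pups into prolonged hypoglycaemia, which adds brain damage and deaths that offset protection. Your own injured animals had normal glucose throughout the relevant window, so there is no reason to add supplementation arms. Read the result as inconclusive and proceed as follows.

1. Choose the smallest reduction in tissue loss worth detecting, d, and estimate the standard deviation, s. For 80% power at a two-sided 5% level, you need about 16 × (s/d)² pups per arm. Eight per arm will reliably detect only large effects.
2. Randomise within litters, balance the sexes and measure tissue loss blind, keeping exendin-4 as the positive control.
3. In satellite pups, measure plasma drug concentration and compare brain cAMP with saline controls at 30 minutes. Remember that cAMP is only an indirect marker of engagement.

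If exposure proves low, explore dose and timing before committing to the large cohort, and keep your present monitoring for any higher dose.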